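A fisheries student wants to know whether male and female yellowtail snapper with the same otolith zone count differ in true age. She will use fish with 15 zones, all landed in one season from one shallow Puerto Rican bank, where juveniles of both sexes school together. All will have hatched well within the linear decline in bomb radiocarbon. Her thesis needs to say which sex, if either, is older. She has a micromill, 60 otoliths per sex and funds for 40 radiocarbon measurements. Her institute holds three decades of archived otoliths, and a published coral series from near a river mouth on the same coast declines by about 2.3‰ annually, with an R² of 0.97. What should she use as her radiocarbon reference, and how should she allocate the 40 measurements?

My first thought is to build a local reference from the archive, since river water could shift the coral's radiocarbon away from that of the bank. But every measurement spent improving the calibration is taken from the comparison, so what would she lose with no calibration at all? She needs a difference between sexes, and any common offset cancels. Within a linear decline, the sex with higher core radiocarbon hatched earlier and, given one landing season, is older. A wrong slope would change the gap in years, but neither its sign nor its significance.

Could the sexes have acquired different radiocarbon in the same year? Separate nurseries or depths could do that, but these juveniles school together on one shallow bank. Adult habitat matters only if she mills into later growth. A large core risks that, while a tiny one yields too little carbon for a precise measurement. With 60 otoliths per sex, she can keep the cores small and pool them in threes. That sacrifices individual ages, which she doesn't need, and averages out variation among fish.

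Would that resolve anything? If I assume a standard deviation of 4‰ among pools, 20 per sex gives a standard error of about 1.3‰ on the difference, or a 95% interval of roughly ±1.1 years. A two-year gap should then show, while a half-year gap probably would not. Diverting half the budget to the archive would widen that interval by about 40%.

I am confident she should buy no new reference and use the published coral slope only for an approximate conversion to years. She should spend all 40 measurements on the study fish, 20 per sex, each pooling equal masses from three cores, and compare the means directly. I would interleave the sexes during milling and measurement so that a batch effect cannot pass for an age difference.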